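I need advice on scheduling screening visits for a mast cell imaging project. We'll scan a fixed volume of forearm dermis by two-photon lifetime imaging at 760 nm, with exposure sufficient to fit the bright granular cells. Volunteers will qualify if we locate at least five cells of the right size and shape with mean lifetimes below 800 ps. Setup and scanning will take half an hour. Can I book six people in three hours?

Your timing rests on settings that suit the obvious candidates, and those can silently exclude real ones of another type. Modellers face this when they keep only receptor structures with the expected ligand pose, and risk discarding their best screening model.

Some exclusion is likely here too. In living dermis, long-lifetime mast cells are about 2.5 to 2.7 times dimmer than short-lifetime ones, the opposite order to unsensitized cultures. A total count or a proportion would need nearly triple the exposure.

But your decision uses only an absolute number of cells below 800 ps, and they belong to the bright group. Finding every missed long-lifetime cell would add nothing to that number, and change nobody's eligibility.

Keep the planned exposure, book the six half-hour visits, and record whether each person reaches five short-lifetime cells.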